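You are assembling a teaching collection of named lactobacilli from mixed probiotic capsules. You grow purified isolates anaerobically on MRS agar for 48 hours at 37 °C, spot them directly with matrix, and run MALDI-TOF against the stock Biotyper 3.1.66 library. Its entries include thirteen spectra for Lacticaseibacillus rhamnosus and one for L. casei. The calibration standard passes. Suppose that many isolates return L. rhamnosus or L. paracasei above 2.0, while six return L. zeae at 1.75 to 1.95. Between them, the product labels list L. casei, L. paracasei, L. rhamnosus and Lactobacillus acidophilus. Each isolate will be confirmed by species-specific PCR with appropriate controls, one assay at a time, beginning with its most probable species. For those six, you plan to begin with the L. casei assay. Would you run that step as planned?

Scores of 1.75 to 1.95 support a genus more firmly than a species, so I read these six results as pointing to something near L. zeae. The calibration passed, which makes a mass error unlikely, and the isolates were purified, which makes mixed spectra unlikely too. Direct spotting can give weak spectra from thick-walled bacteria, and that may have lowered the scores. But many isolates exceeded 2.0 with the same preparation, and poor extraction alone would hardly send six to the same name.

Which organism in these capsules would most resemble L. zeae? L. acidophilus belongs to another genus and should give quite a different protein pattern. The other three are all close relatives, and taxonomy alone would favour L. casei, particularly with only one reference to represent it. Experimental results with the stock 3.1.66 library suggest otherwise. When a direct smear from a probiotic gives L. zeae just below 2.0, the organism is most often L. rhamnosus. Having thirteen entries does not ensure that every commercial strain matches them, so the good L. rhamnosus calls in this run do not exclude it for these six. Why the mistake occurs has not been established, and the tendency rests on narrow evidence that may not extend to other libraries or to extracted proteins.

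My conditions are the ones in which it is known, however, and the labels do list L. rhamnosus. One round of PCR will test the expectation, provided the primers are known not to amplify L. zeae or L. casei. A negative result from good DNA would send that isolate to the L. casei assay next, followed by L. paracasei.

I would not run the step as planned. For all six, I would begin with the L. rhamnosus assay.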